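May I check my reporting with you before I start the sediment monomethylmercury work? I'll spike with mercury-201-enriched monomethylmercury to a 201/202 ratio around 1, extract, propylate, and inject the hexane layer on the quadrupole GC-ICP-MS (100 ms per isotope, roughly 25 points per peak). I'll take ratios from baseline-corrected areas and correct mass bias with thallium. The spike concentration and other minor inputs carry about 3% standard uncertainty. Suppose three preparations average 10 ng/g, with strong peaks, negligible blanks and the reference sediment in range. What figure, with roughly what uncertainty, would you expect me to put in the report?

Consider what a monomethylmercury molecule goes through. It starts bound to sulfur sites in the sediment, is released by extraction, and mixes with its enriched counterpart. Once they equilibrate, both face the same chances of escaping propylation, missing the hexane or being lost while the vial waits, so those losses leave the ratio intact. A neighbouring inorganic mercury ion could become methylated during preparation and be counted as native. Adding 3% to your result would take 0.3 ng/g, or 0.03% conversion at 1 μg/g inorganic mercury. Your reference result argues against substantial formation or poor equilibration, unless your samples are much more contaminated or very different in matrix.

Now stable as methylpropylmercury, the molecule travels through the column with the spike and reaches the plasma in a peak lasting roughly five to ten seconds. The quadrupole reads 201 and 202 about 100 ms apart, so could the changing signal spoil the ratio? Individual readings are skewed one way on the rise and the other way on the fall, but 25 points define each isotope's area well, and a small time shift barely alters that area. Some plasma flicker remains uncancelled, leaving a ratio precision of roughly 0.5 to 1% for strong peaks. With natural 201/202 at 0.44 and your blend near 1, this is magnified about 1.8 times, to 1 to 2% per injection. Ratio scatter would need to approach 3% for its contribution to a mean of three to rival your other inputs. Simultaneous detection would therefore gain you little.

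Allowing roughly 2 to 3% total scatter between preparations gives 1 to 2% on the mean. Combined with your 3%, which does not average down, that makes about 3.2 to 3.6%. I would expect you to report about 10.0 ± 0.7 ng/g (expanded uncertainty, k = 2), substituting your observed scatter and stating the dry-mass basis and whether the mass is expressed as mercury.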